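Read a standard model of reaching movements hastily, and you'd blame too much of people's scatter on execution. The model holds noise constant, whereas noise in planning probably grows during rapid learning. The fit books the surplus under execution, and still reproduces the average learning curve. Testing more people won't help, because a wrong assumption pushes every fit the same way.

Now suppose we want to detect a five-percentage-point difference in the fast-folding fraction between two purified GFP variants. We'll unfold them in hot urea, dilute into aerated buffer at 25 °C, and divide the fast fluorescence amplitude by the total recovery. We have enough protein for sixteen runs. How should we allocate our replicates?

Before counting runs, notice that we too have built in an untested claim, and its error will survive averaging. Their claim was constant noise, and ours is that all recovery is folding. Yet GFP that nobody has deliberately reduced can show a late phase, around 0.02 min⁻¹ and typically 10–20% of the total, probably from chromophore maturation. A true fast fraction of 60% would read as 54% at one end of that range and 48% at the other. That alone exceeds the difference we're seeking.

So give each variant, say, five ordinary runs and three denatured with 5 mM dithionite, to time reoxidation in dithionite-free buffer. Follow them for five maturation half-times. Fit the ordinary runs with three free exponentials, and if the slowest matches that variant's reoxidation, remove its amplitude from the denominator before you average.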